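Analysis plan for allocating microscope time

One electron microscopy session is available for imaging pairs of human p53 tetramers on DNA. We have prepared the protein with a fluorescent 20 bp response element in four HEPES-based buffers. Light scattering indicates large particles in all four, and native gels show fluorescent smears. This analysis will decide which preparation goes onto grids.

The obvious choice is the preparation with the most large particles, but p53 also assembles without DNA. We will instead fix aliquots for 20 minutes in 0.025% glutaraldehyde, run them unheated on an SDS gel at 4°C, and overlay probe fluorescence with a subsequent protein stain. Fixed p53 retains short duplexes even though the reagent reacts poorly with them, so each band reports both mass and DNA carriage. We will favour strong fluorescence relative to stain at the double tetramer, near 500 kDa. Because fractional retention is unknown, we will not claim absolute occupancy.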